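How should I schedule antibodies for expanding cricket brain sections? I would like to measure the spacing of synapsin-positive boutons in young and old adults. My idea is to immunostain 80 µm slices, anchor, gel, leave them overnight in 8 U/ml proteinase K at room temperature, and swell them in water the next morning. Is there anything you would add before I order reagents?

Order enough antibody for two rounds. Samples generally look dimmer once expanded, and although you might expect the protease to leave little to bind, staining again afterward seems to brighten honeybee sections.

Do your initial staining anyway, since nobody has established that staining only after digestion suffices. Once the gels are digested, and before swelling them, repeat the primary and secondary at the same dilutions and for the same times.

Start with one brain and four gels. Stain one once, give one extra secondary alone, and give one both antibodies again. The fourth gets secondary in both rounds and never any primary. Image at identical settings and depth, and correct for each gel's own expansion factor, because more swelling dilutes the label.

Is this certain to work? No. The honeybee evidence is anecdotal, and whether it carries over to crickets or your antibody is unknown. If boutons brighten while the fourth gel stays dark, use the better restaining treatment, choosing secondary alone in a tie. If they do not, stain once.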